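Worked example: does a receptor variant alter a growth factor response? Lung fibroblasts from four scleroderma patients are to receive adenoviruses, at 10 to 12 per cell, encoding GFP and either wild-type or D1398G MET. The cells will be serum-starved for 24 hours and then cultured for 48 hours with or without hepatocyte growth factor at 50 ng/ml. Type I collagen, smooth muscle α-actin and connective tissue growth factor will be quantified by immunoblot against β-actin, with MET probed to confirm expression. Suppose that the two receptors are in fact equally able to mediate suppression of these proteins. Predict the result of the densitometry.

If this comparison misled me despite good actin and MET blots, where would I look? My first thought is that infection or extra receptor could shift the baseline, perhaps through ligand-independent signalling. To hide the response, that would have to push the markers almost to their floor before growth factor was added. This seems unlikely at 10 to 12 viruses per cell in scleroderma fibroblasts, which express these proteins strongly. Both arms also receive the same viral load and have their own untreated baseline, so a shared shift would not create a difference between receptors.

I also consider the cells' own MET, which could contribute to suppression in both arms. That could partly conceal a defective variant, and a GFP-only arm would measure its contribution. But here the receptors are stipulated to be equally capable, so it cannot change my prediction.

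With comparable MET expression, I expect hepatocyte growth factor to lower collagen I, smooth muscle α-actin and connective tissue growth factor relative to β-actin by about the same proportion with either receptor. Baselines and response sizes will vary among patients and markers, but the paired treated-to-untreated ratios should show no consistent difference between wild type and D1398G.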